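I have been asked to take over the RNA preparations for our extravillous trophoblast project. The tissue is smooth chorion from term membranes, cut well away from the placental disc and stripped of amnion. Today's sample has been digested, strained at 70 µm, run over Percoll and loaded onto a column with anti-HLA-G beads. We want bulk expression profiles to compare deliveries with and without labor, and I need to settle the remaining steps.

My first question is whether anything in this tissue would make the bound fraction misleading. With first-trimester villi, it could. Digestion breaks their syncytial surface into multinucleated pieces that stain faintly for HLA-G and come through selection with the extravillous cells. Those eluates need microscopy and separation by size before lysis, because each piece can contribute several cells' worth of RNA.

My sample, however, is smooth chorion taken far from the disc. Its villi regressed months ago, and its trophoblast layer consists of mononucleated cells. There is no villous syncytial surface to shed those pieces, so I will use the entire eluate in the ordinary way.

1. I will finish washing the column, take it off the magnet and elute in about 1 mL of cold buffer. The tube goes on ice to slow changes in expression.
2. I will take the routine cell count and viability reading, since I need to match the input to the extraction kit's capacity.
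3. I will save a little suspension for HLA-G staining to record how well the enrichment worked.
4. I will pellet the rest at 300 × g for 5 minutes at 4°C, resuspend it in 1 mL of cold PBS and repeat the spin.
5. I will draw off the supernatant, add lysis buffer at once, extract the RNA and check its integrity before making libraries.
6. When the reads arrive, I will confirm strong HLA-G expression and look at VIM, CD68 and HBB for stromal cells, macrophages and erythroid cells, which can linger after bead enrichment.

What deserves most of my attention is treating the labor and non-labor samples alike. I will keep digestion times fixed, record the interval from delivery to lysis and include both groups in each extraction batch. Today's cells can go straight ahead.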